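Near the midline of the mouse midbrain sit neurons that glow with the dopamine reporter Pitx3-eGFP but have little dopamine machinery. Sort by that glow and they join your sample, weakening its dopamine signature and adding markers of other transmitters.

Now take retinal organoids without the tumor suppressor RB1. Their dividing cone precursors stain for a ganglion neuron marker, so you record proliferation under the wrong name. In both cases, the label covers more kinds of cell than its name admits.

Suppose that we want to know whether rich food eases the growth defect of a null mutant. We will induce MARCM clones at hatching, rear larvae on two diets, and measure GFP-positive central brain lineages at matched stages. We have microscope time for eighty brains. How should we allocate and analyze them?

Once again, everything bearing one label goes into one average, strangers included. Our equivalents of the midline neurons and cone precursors would be green lineages that aren't mutant. If one diet produces more of them, it will seem to relieve the defect.

And these neuroblasts do heritably silence intact tub-GAL80, producing green heterozygous lineages. Richer food can raise that background, which no analogy could have told you. So divide your brains among four groups, shocked and unshocked on each diet. For each diet, estimate the false fraction as unshocked clones per lobe divided by shocked clones per lobe. Stain for the gene product, genotype blind, and compare diets using verified mutants.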